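A protein's functions depend on shared parts, so disabling one often harms another.

A yeast lipid pump is commonly inactivated by changing the aspartate that accepts phosphate. The yield of both its subunits then plunges, possibly because they associate less well. The supposed control differs in abundance as well as activity.

Likewise, a mutation that fills one gap in the sugar coat of HIV's envelope is used to identify antibodies against that gap. It also shuts out antibodies that bind next door, inflating the gap's share of the response. The mechanisms differ, but each tool is less selective than its label.

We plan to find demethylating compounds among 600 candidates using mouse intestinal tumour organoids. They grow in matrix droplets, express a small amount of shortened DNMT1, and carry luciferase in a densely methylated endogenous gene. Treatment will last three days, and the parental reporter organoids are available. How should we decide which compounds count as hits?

Again, a protein has been altered for one purpose and may have suffered in other ways.

| Alteration | Intended loss | Additional loss |
|---|---|---|
| Pump aspartate | Catalysis | Yield |
| Envelope sugar | Antibody binding at the gap | Binding nearby |
| Shortened DNMT1 | Spare methylating capacity | Possibly repressor recruitment |

If recruitment suffers, selecting by brightness will label chromatin drugs as demethylating agents.

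In human colorectal cells with scarce, truncated DNMT1, silencing is weakened even where methylation persists. EZH2, EED or class I HDAC inhibitors alone can induce a reporter roughly tenfold or more without demethylation, probably through lost scaffolding. The effect is much smaller in parental and UHRF1-hypomorphic cells.

For organoids this is only a suspicion, so test it first. Titrate tazemetostat around 1 µM and mocetinostat around 300 nM for 72 hours in both lines, with a DNMT1 inhibitor for reference. Stronger induction in the mutant with unchanged methylation would confirm priming. Use light to shortlist candidates, and require methylation loss by bisulfite sequencing to call a hit.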